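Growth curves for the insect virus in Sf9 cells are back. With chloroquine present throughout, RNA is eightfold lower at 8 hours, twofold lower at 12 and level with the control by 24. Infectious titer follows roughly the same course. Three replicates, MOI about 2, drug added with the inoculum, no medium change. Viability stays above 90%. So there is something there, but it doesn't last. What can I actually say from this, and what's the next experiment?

You can say that chloroquine delays viral RNA accumulation and infectious virus production without obvious cell death. You can't yet say that it blocks entry or that acidification is required, and the recovery doesn't rule out a later requirement. My best bet is partial inhibition of an early step, with the treated cultures catching up once the control plateaus. Alternatively, the drug's effect may fade, or it may slow replication itself.

Next I'd do a synchronized time-of-addition experiment. Bind virus for an hour at 4°C, wash and warm to 27°C. Add chloroquine an hour before binding or at 0, 1, 2 or 4 hours after warming, then measure RNA at 0 and 8 hours. Losing the effect with later addition points to entry or uncoating, while retaining it points to replication.

Also start the drug just before, midway through and at the end of your control's exponential rise, measuring RNA and titer at addition and at 24 hours. Continuous exposure can hide a later sensitive step, possibly because cells adapt, though this may not apply to your virus.

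Alongside that, I'd include:

- Bafilomycin A1, piloted at 10 to 100 nM, since agreement between mechanistically different inhibitors supports a role for acidification.
- LysoTracker staining at 1, 8 and 24 hours. Sf9 medium is around pH 6.2, which limits weak base uptake, so neutralization may be incomplete.
- Cultures given fresh drug every 6 hours, with matched control medium changes. Sustained suppression through 24 hours would suggest the original dose was wearing off.

If the result stays ambiguous, try an MOI of 0.01 over 72 hours, where a delay should compound with each cycle.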